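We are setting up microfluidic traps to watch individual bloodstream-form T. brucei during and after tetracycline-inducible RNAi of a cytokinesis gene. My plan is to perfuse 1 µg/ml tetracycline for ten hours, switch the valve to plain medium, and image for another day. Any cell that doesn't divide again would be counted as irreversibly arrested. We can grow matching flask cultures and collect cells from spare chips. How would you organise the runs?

Each division trace will reflect three things: how long RNAi continues after the valve switches, how long the protein takes to return, and whether the cell can still divide. You want the third, but a motionless cell count looks the same whichever is responsible.

Start with the dose. In one VSG RNAi line, about 2 ng/ml tetracycline gives full arrest, a five-hundredth of what you propose. Doxycycline does it more consistently at 300 pg/ml, and cultures washed after 12 hours regrow from a small minority of cells. That makes a low-dose pulse a practical design to borrow, although I wouldn't count on it raising your recovery rate, and your gene and chip may shift the threshold.

1. In flasks, compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline with your standard tetracycline. Go higher if none matches it.
2. After ten hours, wash half of each culture and count both halves for at least three days. Select the lowest dose that holds the unwashed half fully arrested.
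3. Verify that dose on the chip, with continuously induced, pulsed and uninduced channels. Give the uninduced channel the same valve switch.
4. Collect cells from spare chips daily to confirm that target mRNA comes back under your flow conditions.
5. Image for at least three days. Following VSG knockdown, growth takes about a day to restart and mRNA about two and a half days to normalise, so your proposed window could miss recovery altogether.
6. Load enough traps to catch rare recoveries, and note whether each dividing cell had really stopped beforehand.
7. Expand the recovered cells and give them 1 µg/ml tetracycline. A second arrest argues strongly against resistant mutants.

Use the titrated dose for the main runs, and classify cells as irreversibly arrested only in runs where the mRNA shows that induction ended.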